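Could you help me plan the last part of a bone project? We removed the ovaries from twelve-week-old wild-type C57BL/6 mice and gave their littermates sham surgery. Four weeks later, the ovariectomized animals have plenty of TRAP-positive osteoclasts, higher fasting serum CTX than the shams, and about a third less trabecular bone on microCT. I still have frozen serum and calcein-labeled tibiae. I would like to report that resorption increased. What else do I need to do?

You can report increased resorption with the material you have. CTX becomes hard to trust when an animal has dense bones despite plentiful osteoclasts. In that setting, a large population of barely working cells may keep the marker high, and their function has to be tested in culture. Your mice lost bone, so the scans, the cell counts, and the serum all agree.

Finish the analysis in the usual way.

1. Confirm that both groups were bled at the same time of day, and compare CTX with each mouse as one observation. Report the ratio to sham and its confidence interval.
2. Score osteoclast number and eroded surface relative to bone surface on coded sections.
3. Present these alongside trabecular bone volume fraction from a consistent region of the tibia.
4. Calculate bone formation rate from the calcein labels, and measure P1NP in the spare serum. Estrogen loss often raises formation too, although too little to keep pace.

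There is no need to add osteoclast cultures to support this conclusion.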